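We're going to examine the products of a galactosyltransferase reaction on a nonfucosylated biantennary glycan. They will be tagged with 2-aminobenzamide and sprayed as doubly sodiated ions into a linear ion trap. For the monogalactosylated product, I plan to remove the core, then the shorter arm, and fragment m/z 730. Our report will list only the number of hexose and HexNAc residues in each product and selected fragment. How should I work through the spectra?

A rushed count would go wrong by treating the precursor as singly charged or forgetting the tag. Ordinary mass bookkeeping handles both.

Your cleavage order would matter if you were inferring linkage from cross-ring peak heights. Taking the 3-arm off last makes the 90 Da loss lead for the isomer with galactose on its 6-arm, which can be misread as a 1→3 linkage. Your report contains only residue counts, however, and those come from peak positions. Go ahead with the sequence you have.

1. Nanospray about 50 µM glycan with 50 µM NaCl in equal volumes of water and methanol, and record a survey spectrum.

2. Convert each doubly sodiated peak to a neutral mass by doubling its m/z and subtracting 45.98 for the two sodium ions.

3. Subtract 120.07 for the tag and 18.01 for water. What remains is the sum of the residue masses.

4. Find the whole numbers h and n for which 162.05h + 203.08n equals that remainder. A precursor at m/z 822.3, for example, leaves about 1460.5, corresponding to four hexoses and four HexNAc residues. Each galactose moves a doubly charged peak by about 81.0, so expect the starting glycan near 741.3 and the digalactosylated product near 903.3.

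5. Carry out your fragmentation in helium with a 1 u isolation window, 30–40% normalized collision energy, Q at 0.25 and 30 ms activation.

6. Count the residues in the singly sodiated C-type fragment by subtracting 22.99 and 18.01. The tag has left with the core, so it needs no correction. For m/z 730.2, the remainder of about 689.2 corresponds to three hexoses and one HexNAc.

7. Label m/z 670, 640 and 610 as cross-ring products of that ion. Their heights do not enter the calculation.

Enter the hexose and HexNAc counts directly in your report.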